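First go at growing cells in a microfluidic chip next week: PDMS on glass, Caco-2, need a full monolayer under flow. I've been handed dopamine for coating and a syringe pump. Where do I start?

Start with a leak test this week, running medium through a spare chip overnight at 37 °C. Then work through these steps:

- Flush with 70% ethanol and sterile water. Coat for an hour or two with fresh, sterile-filtered 2 mg/mL dopamine in 10 mM Tris, pH 8.5.
- Rinse well, add 50 µg/mL collagen I for an hour, then flush with medium.
- Seed about 150,000 cells/cm², which means 10 million/mL in a channel 150 µm high.
- Allow two to four hours of static attachment, then perfuse at about 30 µL/hour for a channel 1 mm wide.

Expect confluence in two to four days, and reseed if large gaps persist. Bubbles are your main risk, so equilibrate medium in the incubator overnight, fit a bubble trap and join tubing droplet to droplet.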